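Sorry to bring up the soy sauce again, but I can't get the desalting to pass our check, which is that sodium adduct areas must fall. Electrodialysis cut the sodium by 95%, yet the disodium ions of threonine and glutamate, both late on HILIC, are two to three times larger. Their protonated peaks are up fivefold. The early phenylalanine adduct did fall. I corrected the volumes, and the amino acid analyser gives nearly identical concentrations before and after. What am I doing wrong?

You're probably doing nothing wrong. The desalting has worked, and the check is misleading you. Sodium is down 95%, and the analyser shows that you kept the amino acids.

On HILIC, sodium is retained and can suppress everything that elutes near it, including the adducts themselves. Removing most of it lets threonine and glutamate ionise much better, so all their ions can grow. Soy sauce starts at roughly 3 M sodium, so the remaining 150 mM or so is still plenty to form adducts. Phenylalanine probably elutes ahead of the salt, where there was little suppression to relieve, so its adduct simply fell.

Your own numbers show the improvement. With disodium ions up two to three times and protonated ions up fivefold, the ratio of disodium to protonated ion has dropped by 40 to 60%.

To confirm this, spike equal amounts of labelled threonine and glutamate into treated sauce, untreated sauce and clean solvent, all at the same final dilution and acetonitrile content. The treated sample should give protonated areas much closer to those in solvent. You can also extract the sodium formate clusters at m/z 91, 159 and 227 from existing full scans, if you use a formate buffer, to see where the salt elutes.

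I would replace the adduct area criterion with these checks:

- Sodium removal should meet a set target, such as 90%.
- Amino acid recovery on the analyser should be around 90 to 110%.
- The protonated response of the labelled spikes should be reproducible and ideally within about 20% of that in solvent.

Keep the adduct ratio as a trend to monitor, and quantify on the protonated ions with labelled internal standards. If too much suppression remains, dilute another five to ten times, since soy sauce has signal to spare. I wouldn't extend the electrodialysis just to lower the adducts, because amino acid losses tend to rise as the salt runs out.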